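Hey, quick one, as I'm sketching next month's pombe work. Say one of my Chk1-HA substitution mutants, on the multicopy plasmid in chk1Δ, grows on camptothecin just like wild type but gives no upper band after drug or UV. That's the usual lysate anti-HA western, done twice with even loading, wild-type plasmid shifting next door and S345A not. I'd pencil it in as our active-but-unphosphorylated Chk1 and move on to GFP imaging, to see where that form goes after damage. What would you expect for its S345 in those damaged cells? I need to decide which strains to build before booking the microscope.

The property of interest is phosphate on S345, but the anti-HA blot records mobility. Damage leads Rad3 to phosphorylate S345, and wild-type Chk1 then appears as a slower species. The S345A lane shows that this serine is needed for the shift. It does not show that every protein phosphorylated there must shift. Retardation in an SDS gel depends on sequence context and can involve further modifications, so another substitution could remove the upper band while leaving S345 phosphorylation intact. Both controls would still look perfect.

Failed damage treatment or poor resolution is unlikely, given two runs, two agents and wild type shifting alongside. The growth result is more informative. Camptothecin resistance normally requires S345 phosphorylation, so a resistant mutant has either kept it or bypassed it. A true bypass is possible, but it asks more of one substitution than altered migration does.

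The multicopy plasmid adds another route. A small phosphorylated fraction, too faint to see as an upper band, might supply enough activity. Excess Chk1 might also partly compensate for poor activation, and the growth of S345A on this plasmid is not stated. Neither possibility would establish a distinct active, unphosphorylated form, and GFP would show all the Chk1 regardless of its modification.

S345 is therefore more likely than not still phosphorylated in the damaged cells, and the label should wait. The strain to build first carries the substitution plus S345A in the same protein, tested on camptothecin beside both single mutants, wild type and empty vector. The expectation is that the double loses resistance. Alongside that, HA immunoprecipitates from damaged and untreated cells should be checked directly for phospho-S345, by mass spectrometry or an antibody validated against S345A. The GFP strains and microscope booking should follow those results.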